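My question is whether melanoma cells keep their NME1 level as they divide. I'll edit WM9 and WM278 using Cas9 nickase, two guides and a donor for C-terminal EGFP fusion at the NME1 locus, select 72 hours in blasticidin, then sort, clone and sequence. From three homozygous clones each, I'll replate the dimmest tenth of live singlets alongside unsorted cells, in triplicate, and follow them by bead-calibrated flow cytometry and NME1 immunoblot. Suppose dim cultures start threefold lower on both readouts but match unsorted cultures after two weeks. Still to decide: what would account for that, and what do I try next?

A cell in the dimmest tenth could simply be small or newly divided, and would brighten as it grew. However, growth through the cycle changes protein content about twofold and barely changes NME1 per unit of protein. A threefold deficit on an equally loaded blot therefore indicates a real difference in abundance.

That cell is detached, held in suspension, sorted and replated. NME1 is a fairly long-lived protein, so an hour or two of handling should leave the starting measurement intact. Over the following fortnight, roughly seven to ten divisions replace almost all the inherited protein, and the final level reflects what the descendants synthesize. Could a few ordinary cells instead overgrow stably dim ones? Going from 2% contamination to 90% of the culture takes about nine extra doublings, so the dim cells would have to be nearly arrested, producing an obvious growth lag.

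Each NME1 subunit also carries EGFP into its hexamer, which might alter its location. But dim and unsorted cells carry the same fusion, and both readouts measure total abundance wherever the protein sits. The tag would have to create a reversible threefold difference across independent clones of two lines, which is unlikely. The blot also excludes a mere change in EGFP maturation or brightness.

The likeliest explanation is that low NME1 is a transient expression state, with descendants returning to their clone's usual distribution. The next step is to sort dim, middle and bright fractions and sample every two or three days, with cell counts and a far-red division dye. Resetting predicts that the whole dim population shifts upward as it divides, while bright cells probably drift down. Measuring NME1 mRNA alongside will help separate changed transcript supply from translation or turnover, and re-sorting recovered cultures will show whether the state recurs with the same lifetime.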